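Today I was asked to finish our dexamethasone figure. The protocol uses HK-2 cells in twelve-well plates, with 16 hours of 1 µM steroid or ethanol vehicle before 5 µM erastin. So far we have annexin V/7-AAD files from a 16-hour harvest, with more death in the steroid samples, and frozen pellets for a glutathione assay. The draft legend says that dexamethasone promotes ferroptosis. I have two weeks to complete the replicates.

Repeating that harvest would only make me surer about hour 16. I cannot assume the steroid cells simply stay ahead, because by hour 24 they could be the better survivors. Receptor-dependent ferritin induction may withhold enough iron to outweigh their loss of glutathione. Our pellets were meant to examine only the harmful half of that balance.

I will leave pretreatment unchanged and collect at 12, 16, 20, 24, and 28 hours, extending if most controls remain alive. For every replicate, I will divide the double-negative fraction after steroid plus erastin by its time-matched vehicle plus erastin value. A treatment-by-time interaction, with ratios reliably under 1 and later over 1, would justify writing that the effect reverses.

Early and late samples also need glutathione, ferritin heavy chain, and FerroOrange readings, with dexamethasone alone for comparison. I will verify any protection using LDH and C11-BODIPY, and include ferrostatin-1 and deferoxamine wells.

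Support for this pattern is narrow, so I should not presume our stock follows it. Until I can try iron repletion, the legend will give the direction at each hour and describe iron changes as associated.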